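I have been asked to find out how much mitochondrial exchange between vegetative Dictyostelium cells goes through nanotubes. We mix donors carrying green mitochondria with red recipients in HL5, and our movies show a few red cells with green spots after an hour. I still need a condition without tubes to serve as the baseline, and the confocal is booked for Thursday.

My reflex is latrunculin, but in Dictyostelium, 10 µM latrunculin B multiplies tubes roughly 25-fold, possibly with microtubule support. They form in 5 µM latrunculin A too. Subtracting that baseline could give me negative transfer.

I'll use 50 µM cytochalasin D for 20–60 minutes and leave it in during live imaging. Evidence is thin, so I'll compare vehicle, each drug and both together at matched DMSO. Latrunculin B alone should give plenty of tubes, and both cytochalasin dishes essentially none. If so, I'll report vehicle minus cytochalasin D as cytochalasin-sensitive transfer.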